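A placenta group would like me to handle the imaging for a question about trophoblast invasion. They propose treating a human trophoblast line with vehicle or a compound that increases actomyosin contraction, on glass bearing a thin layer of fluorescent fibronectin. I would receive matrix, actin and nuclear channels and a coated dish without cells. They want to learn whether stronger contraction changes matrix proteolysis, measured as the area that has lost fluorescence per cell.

Look at the raw matrix images from every group, next to actin, before measuring any area. I am putting that first because of what happens in some primary human glioblastoma lines on fluorescent gelatin: after siRNA against the kinase Pyk2, the cells crumple and rip the coating. I cannot assume that this carries over to trophoblasts, fibronectin or this compound. If it does, a brightness cutoff would count displaced matrix as digested, inflating the treated score and possibly concealing a fall in proteolysis.

I will be looking for clean-edged openings with bright heaps of matrix alongside. Digested spots usually lack such rims. With no folds or rips in any group, I can use the cutoff as planned. With rips in the empty dish, I will ask for a new coating.

Rips found only among cells call for two scores from a few fields in each group. The first is all dark area divided by all nuclei. For the second, I trace rips and folds on coded images, remove them, and divide the remaining dark area by the remaining nuclei. The cutoff stays fixed. Removal could select against the cells that respond most, so I must also give the ripped area and percentage of cells removed.

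When both scores tell one story, I will send the first with a note about the damage. When they differ, I will send both and request a repeat with GM6001, which broadly inhibits metalloproteases. As long as it suppresses control digestion, I exclude surviving openings as mechanical. Vanishing ones prove less, since proteases might have weakened the film enough to rip.

For overwhelming or unresolved damage, the first thing to try is less incubation time or more crosslinking in every group, followed by fresh inspection and confirmation that stimulated controls still digest. If the two kinds of hole remain indistinguishable, I will tell the group that this condition cannot be quantified and make no statement about its proteolysis.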